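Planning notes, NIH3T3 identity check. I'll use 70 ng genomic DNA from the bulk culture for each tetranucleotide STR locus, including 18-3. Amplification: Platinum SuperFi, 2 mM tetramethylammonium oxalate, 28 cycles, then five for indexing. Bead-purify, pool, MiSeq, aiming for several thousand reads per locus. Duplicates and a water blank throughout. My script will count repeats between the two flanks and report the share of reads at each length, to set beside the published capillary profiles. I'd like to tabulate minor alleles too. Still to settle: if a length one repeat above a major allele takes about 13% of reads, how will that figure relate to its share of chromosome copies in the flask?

The minor length is one repeat above the major allele, and that direction matters. Polymerase slippage creates stutter products, but at tetranucleotide repeats these are mostly one repeat shorter, typically a few percent to around 10% of the parent. Products one repeat longer usually amount to roughly 1% or less. Stutter from that major allele could therefore supply only a small part of a 13% signal.

Sampling won't distort it much either. The 70 ng input holds roughly 20,000 haploid genome equivalents, and several thousand reads give a counting error of about half a percentage point. Alleles only four bases apart should amplify and sequence with similar efficiency.

So 13% of reads should mean approximately 13% of the copies of that locus in the flask, within a few points. I'll tabulate it as a real minor allele, with both duplicate values. The figure is a share of chromosome copies across the culture, and the share of cells carrying it will depend on copy number in this aneuploid line.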